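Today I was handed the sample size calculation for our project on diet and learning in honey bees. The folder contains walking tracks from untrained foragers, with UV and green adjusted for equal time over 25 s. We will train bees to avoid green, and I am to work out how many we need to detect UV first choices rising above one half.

Why would the baseline be one half? Bees linger in UV, so equalising time probably dimmed it until roughly a third entered first. Real learning could lift that to half and look like nothing.

That figure may not transfer here, so I'll count first entries in our tracks and plot occupancy each second. Then I'll request several intensity ratios at 25 s, fit first choice against log ratio, and confirm the 0.5 point with new bees. If the lamps must stay unchanged, I'll size the comparison around measured, equally exposed controls.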